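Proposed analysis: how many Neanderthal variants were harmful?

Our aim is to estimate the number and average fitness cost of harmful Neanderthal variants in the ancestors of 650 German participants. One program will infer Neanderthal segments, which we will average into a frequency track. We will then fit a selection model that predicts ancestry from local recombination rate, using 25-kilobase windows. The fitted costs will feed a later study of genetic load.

The usual starting point would be to fit every window at once. However, European Neanderthal maps from different programs agree only weakly at tens to hundreds of kilobases, while agreeing well above several megabases. Our model could turn software-dependent detail into fitness costs.

Before fitting, we will therefore run a second program on the same participants and derive frequencies from both mean probabilities and thresholded segments. After interpolating these and recombination onto an even grid, we will apply the maximal overlap Haar wavelet transform to separate spatial scales. At each scale we will correlate the maps with one another and with recombination, weighting chromosomes by length and omitting each in turn for uncertainty.

Any negative fine-scale correlation will prompt a run of both programs on genomes simulated without selection on our recombination map. If it appears in those calls but not in the true ancestry, we will not attribute ours to selection.

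Where programs disagree, dropping those scales is the first remedy we will try, though its effect on fitted costs remains to be seen. Only estimates from scales with consistent results will go to the load study.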